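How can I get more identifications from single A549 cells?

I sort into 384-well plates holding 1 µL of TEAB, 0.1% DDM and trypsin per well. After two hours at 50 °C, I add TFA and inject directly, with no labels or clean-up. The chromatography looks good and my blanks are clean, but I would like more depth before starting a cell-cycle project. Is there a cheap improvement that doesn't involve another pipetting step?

Most people reach for more trypsin, but that won't recover the peptides your recipe leaves behind. With no reductant, cysteines remain disulfide-bonded or oxidize. Count your cysteine-containing precursors, and you will probably find almost none.

Put about 1 mM fresh DTT in your master mix and don't alkylate. It holds cysteines reduced through the digest, and your TFA takes over afterward. Acidify promptly to around pH 2, keep the plate cold and run it soon. **Then switch off fixed carbamidomethylation**, or the search will miss what you recovered.

You might gain nearly a fifth in precursors and about half that proportion in proteins. Results across labs are mixed, though, so try 0, 0.5, 1 and 2 mM on similarly sized cells from one plate. Shuffle the run order, and leave out match-between-runs and multi-cell references. Keep the lowest dose where cysteine precursors stop climbing and neither total identifications nor cleavage suffers.

As smaller tweaks, 1.5 ng/µL Lys-C alongside trypsin should cut missed cleavages, and 0.01% DDM can be enough.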